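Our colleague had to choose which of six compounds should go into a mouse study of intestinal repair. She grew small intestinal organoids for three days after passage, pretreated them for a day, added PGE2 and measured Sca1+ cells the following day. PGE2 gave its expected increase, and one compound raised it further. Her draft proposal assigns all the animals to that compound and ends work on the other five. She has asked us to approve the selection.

Retest all six with dosing on Day 1 before allocating animals. Organoids have their own YAP activity for about three days after passage, and compounds that prolong it can appear useless once it wanes. PGE2 acts regardless, so her control does not validate the five rejections.

Add PGE2 on Day 2 and harvest on Day 3, with same-age controls and melatonin as a reference enhancer. Select on (combination − PGE2) − (compound − vehicle) across biological replicates. This timing effect is known for only one compound, so keep an equally long late arm for comparison.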